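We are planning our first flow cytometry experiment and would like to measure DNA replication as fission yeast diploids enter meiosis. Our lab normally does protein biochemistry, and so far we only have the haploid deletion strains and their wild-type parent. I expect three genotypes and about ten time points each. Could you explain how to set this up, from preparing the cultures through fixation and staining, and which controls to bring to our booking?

Start by making diploids, allowing three to four weeks. Request nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, with natMX linked to one allele and hphMX to the other. Cross each deletion into both using a third marker, mate overnight on malt extract, and select on YE with both antibiotics. Confirm sporulation, freeze promptly and use fresh colonies. The usual ade6-M210/ade6-M216 diploids include cells that mate or express only one mating type, probably through switching, and the latter can mimic a replication block.

Grow your diploids in EMM to OD 0.3 to 0.5, wash three times, and resuspend in EMM without nitrogen at 28°C with vigorous shaking. Sample hourly from zero to eight hours and again at 12, then count asci at 24. If you need tighter synchrony, pat1-114 strains induced at 34°C are the usual alternative, though they bypass normal entry control.

For each sample, pellet about 10 million cells, vortex into 1 ml of cold 70% ethanol, and store at 4°C. Wash 0.3 ml in 50 mM sodium citrate, then digest in 0.5 ml of citrate with 0.1 mg/ml RNase A for at least two hours at 37°C. Add SYTOX Green to 1 µM and sonicate briefly. Collect 20,000 single cells at low flow, using 488 nm excitation and a linear scale.

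Bring unstained cells, nitrogen-starved haploids (mostly 1C), growing haploids (2C) and growing diploids (4C), plus starved mei3Δ diploids (2C arrest) if available. Growing pombe is mostly in G2, so expect your diploids to start at 4C, drop to 2C, and return to 4C as they replicate. Pilot wild type alone first, and keep spare fixed cells for DAPI staining to confirm the meiotic divisions.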